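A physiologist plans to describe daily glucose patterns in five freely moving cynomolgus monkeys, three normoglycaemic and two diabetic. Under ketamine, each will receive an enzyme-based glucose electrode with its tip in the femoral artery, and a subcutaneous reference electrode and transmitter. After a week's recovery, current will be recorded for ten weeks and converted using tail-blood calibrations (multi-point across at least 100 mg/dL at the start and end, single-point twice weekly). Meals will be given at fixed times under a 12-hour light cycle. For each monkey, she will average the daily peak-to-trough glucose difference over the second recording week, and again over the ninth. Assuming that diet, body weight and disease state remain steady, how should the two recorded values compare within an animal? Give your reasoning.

A peak-to-trough difference depends on the slope used to convert current to glucose, since a constant offset cancels. My main question is therefore whether that slope stays correct. Fibrin, tissue growth and the enzyme's own peroxide can all reduce sensitivity, and an uncorrected 30% loss would shrink the apparent swing by 30%. Here, though, the tip sits in flowing arterial blood, where encapsulation is less troublesome than under the skin, and twice-weekly calibration rescales the response. Only a few days of drift should go uncorrected, roughly a few percent for a gradual loss of that size. A coating might also add minutes of lag, which would barely blunt meal excursions lasting an hour or more.

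A single point cannot separate a change in sensitivity from a change in background current or linearity. As a rough estimate, an unnoticed background shift equivalent to 10 mg/dL would cause a 10% slope error when calibrating at 100 mg/dL, and less at diabetic concentrations. A large distortion would need substantial baseline drift or flattening at high glucose. The opening and closing multi-point calibrations lie close to the two weeks being compared and should expose either over the range they cover.

I also wonder about the handling. Ketamine and surgery can disturb glucose and appetite, but the second recording week begins two weeks after implantation, when the drug is long gone and inflammation around the reference electrode and transmitter should have largely settled. Tail sampling may cause brief stress, but it follows the same schedule in both weeks, as do meals, lighting and the daily temperature rhythm that affects the enzyme.

I expect the two values to be about the same within each monkey, allowing for ordinary daily variation and calibration error, with no substantial systematic fall by week nine. The diabetic animals should show larger swings at both times.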